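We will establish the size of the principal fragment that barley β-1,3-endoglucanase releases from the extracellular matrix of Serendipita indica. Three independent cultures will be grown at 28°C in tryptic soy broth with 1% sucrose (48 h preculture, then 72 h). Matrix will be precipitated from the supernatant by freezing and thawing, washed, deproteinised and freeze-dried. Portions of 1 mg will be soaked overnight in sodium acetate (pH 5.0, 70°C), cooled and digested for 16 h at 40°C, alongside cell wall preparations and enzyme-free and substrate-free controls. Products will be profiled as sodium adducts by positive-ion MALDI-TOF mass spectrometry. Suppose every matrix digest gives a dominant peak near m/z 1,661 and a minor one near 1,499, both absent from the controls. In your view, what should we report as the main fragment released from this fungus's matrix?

The masses give you a clear starting point. Ten hexose residues at 162.05 each, plus water and sodium, come to m/z 1,661.5, and nine come to 1,499.5. The question is whether your controls leave another source for those peaks.

One thing they don't cancel is the broth. Medium carbohydrate trapped in the matrix and released only by the enzyme would be absent from both blanks. To explain the dominant peak, though, it would have to survive precipitation and washing, be cleaved by a β-1,3-endoglucanase, and yield mainly one ten-residue product. Sucrose and the soluble soy sugars are small and have the wrong linkages, and tryptic soy broth contains no yeast extract to supply fungal glucan. A sucrose-derived fructan would have the same residue mass, but this enzyme wouldn't cleave it, and free oligomers would appear in the enzyme-free control. The broth could influence how much matrix the fungus makes or how it is branched, but that would still be fungal material, and stating the growth conditions covers it.

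The other imperfect comparison is between peak heights, since oligosaccharides don't all ionise equally. Neighbouring nine- and ten-residue sugars should respond very similarly, however, so reversing a clear dominance would take an implausibly large bias. Glucose and disaccharides can be obscured in the low-mass region, which limits claims about total molar yield without undermining your assignment of the main oligosaccharide.

I would report a decasaccharide of ten hexose units (DP10, [M+Na]+ near m/z 1,661, neutral mass about 1,639 Da) as the principal fragment detected from the matrix under these conditions, with a minor nonasaccharide near 1,499. The enzyme's specificity supports calling it a β-glucan fragment, while its exact linkages and branching would need linkage analysis or NMR.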